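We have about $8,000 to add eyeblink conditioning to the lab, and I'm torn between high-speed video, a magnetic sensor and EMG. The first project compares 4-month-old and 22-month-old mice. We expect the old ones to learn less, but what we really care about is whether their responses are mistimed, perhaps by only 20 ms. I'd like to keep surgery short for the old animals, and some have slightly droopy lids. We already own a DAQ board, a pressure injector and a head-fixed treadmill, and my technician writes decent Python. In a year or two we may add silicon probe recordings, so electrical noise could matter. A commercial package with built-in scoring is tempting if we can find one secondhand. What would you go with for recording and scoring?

I'd choose video with your own Python scoring. It needs only a headpost, lets you see the droopy lids, and adds little electrical noise.

1. Buy a monochrome, global shutter USB3 camera with hardware triggering, a lens and infrared lighting for roughly $1,000 to $1,500. Allow another $2,000 for a computer, storage and mounts.
2. Record a cropped image at 250 to 500 fps, logging exposures, cue and puff on the DAQ. That easily resolves 20 ms, so variation between mice will set your sample size. Measure the puff's travel delay too.
3. Scale each mouse's trace from resting opening to full closure, and keep raw aperture to check whether droop explains any difference.
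4. Count closure above 10% as a CR, and measure onset, peak time and amplitude on 15 to 20% cue-only trials.
5. Plot amplitude against latency and, provided the ages overlap in amplitude, include each trial's amplitude in your timing model. Small random lid movements pass the 10% threshold and form more of a poor learner's detections, so old mice can look mistimed in both onset and peak. Smaller responses also cross a fixed threshold later. Show the unadjusted estimate too, since age may change size and timing together.

Use a light cue if they are C57BL/6, which lose hearing with age, and screen for cataracts.

A magnetic sensor is better for freely moving mice, but requires a magnet on the lid. EMG is best for muscle onset, but adds surgery. I'd buy a secondhand package only if it exports raw traces and timestamps.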